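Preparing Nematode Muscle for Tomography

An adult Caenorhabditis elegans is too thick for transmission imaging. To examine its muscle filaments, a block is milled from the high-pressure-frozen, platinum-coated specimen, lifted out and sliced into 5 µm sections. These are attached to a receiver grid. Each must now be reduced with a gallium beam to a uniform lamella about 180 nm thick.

Protect each section's top before polishing its leading face. Slicing exposes bare tops despite the block's original coating. Polishing through them, even at low current, appears to carve grooves that the next coating inherits, producing thickness streaks called curtains.

Deposit organometallic platinum on the tops for roughly 20 seconds, polish the faces through this layer at 1 nA, and coat those faces for roughly 60 seconds before thinning. The evidence is qualitative and laboratories disagree, so verify on a spare section that cryo-TEM shows gap-free platinum and little streaking.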